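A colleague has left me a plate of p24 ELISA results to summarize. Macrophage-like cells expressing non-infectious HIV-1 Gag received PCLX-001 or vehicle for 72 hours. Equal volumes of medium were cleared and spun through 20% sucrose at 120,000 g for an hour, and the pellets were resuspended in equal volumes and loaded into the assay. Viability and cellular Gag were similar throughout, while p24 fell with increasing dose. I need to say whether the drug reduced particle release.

The material in these wells came from pellets spun through sucrose, so the ELISA is already measuring particle-associated Gag. I can read the decline in the ordinary way.

Trouble arises when unfractionated medium is assayed after myristoylation is inhibited. Gag that cannot assemble apparently still leaves the cells in soluble form, and it can push total p24 upward while particles disappear. Here, soluble protein stayed above the cushion and was removed before the plate was loaded. No further separation is needed.

I will convert absorbances to concentrations with the standard curve, correct for dilution, and divide each treated value by its matched vehicle value. Percent inhibition is 100 × (1 − treated/vehicle). I will plot the replicates against dose, label the axis "pelleted p24, relative to vehicle", and mark any readings below the quantification limit.

The starting and resuspension volumes were equal, so the samples are comparable. Similar viability and cellular Gag argue against cell loss or reduced expression as the explanation. My summary will say that PCLX-001 reduced particle release in a dose-dependent manner.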